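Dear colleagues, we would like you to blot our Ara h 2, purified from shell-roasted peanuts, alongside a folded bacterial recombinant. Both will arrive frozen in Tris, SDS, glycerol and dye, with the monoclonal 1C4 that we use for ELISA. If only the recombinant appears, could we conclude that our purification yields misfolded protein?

Thank you for asking. That inference assumes that a single probe responds to both forms, but a probe is silent whenever its particular requirement goes unmet. Spectroscopists can overlook a whole step in a molecule's relaxation, possibly because their light pulse cannot eject an electron from that state. Your natural protein could be similarly invisible, and you would condemn a sound purification.

Your buffer lacks reductant, and under that condition 1C4 can miss roasted-peanut Ara h 2 while detecting the recombinant. The cause is unknown, and neither the control nor your ELISA validates the buffer. We will split both samples, add DTT to 75 mM to one half, heat at 95 °C for 10 minutes, and run 2 µg per lane with a Coomassie duplicate. A reduced doublet near 16–18 kDa would support identity even if the non-reduced lane stays empty.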